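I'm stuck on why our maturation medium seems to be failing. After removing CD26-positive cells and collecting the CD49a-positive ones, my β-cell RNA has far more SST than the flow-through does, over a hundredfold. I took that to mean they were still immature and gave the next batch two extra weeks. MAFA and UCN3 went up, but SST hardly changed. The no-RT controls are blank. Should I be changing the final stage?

No, I'd leave the final stage alone. Rising MAFA and UCN3 suggest the medium is working, and the likeliest explanation is that your sort collects δ cells along with the β cells. CD26 depletion mainly removes α-like cells, and CD49a capture isn't exclusive to β cells. Because δ cells make so much SST, even a small percentage can dominate the bulk signal, while their removal from the flow-through inflates the ratio. This carryover doesn't happen in every culture, so confirm it in yours.

The less likely possibility is that some cells express both insulin and somatostatin. Bulk RNA can't distinguish these, so I'd do the following.

1. Stain the input, CD26-positive fraction, final flow-through and eluate for C-peptide, NKX6.1 and somatostatin. Collect at least 10,000 cells by flow, gating tightly on singlets, since β and δ doublets mimic coexpression. A separate somatostatin-bright population lacking C-peptide and NKX6.1 points to δ cells, whereas somatostatin in many C-peptide-positive cells points to a polyhormonal population.

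2. Meanwhile, run HHEX on your existing cDNA. Enrichment alongside SST supports δ-cell carryover. Check the raw Ct values too, because a flow-through near the detection limit makes the fold change unreliable.

3. If you find only a few percent δ cells, record the proportion for each batch and carry on. They are normal islet residents, although their somatostatin can restrain insulin secretion. If they are a sizeable minority, describe the sample as β-enriched with δ cells and compare their share across conditions, since shifts can mimic changes in gene expression.

4. If you need cleaner β-cell RNA, fix and sort C-peptide-positive, NKX6.1-positive, somatostatin-negative cells, using RNase inhibitor and an extraction kit for fixed samples. Another CD49a column is unlikely to help.

5. If coexpression is widespread, look earlier in the differentiation. Check the PDX1 and NKX6.1 double-positive fraction before endocrine induction, since inducing too early favours polyhormonal cells.

To decide whether the extra two weeks are worth keeping, compare insulin secretion at 2.8 and 16.7 mM glucose in clusters of both ages, with a KCl control. Together with MAFA and UCN3, that will tell you much more about maturity than SST does.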